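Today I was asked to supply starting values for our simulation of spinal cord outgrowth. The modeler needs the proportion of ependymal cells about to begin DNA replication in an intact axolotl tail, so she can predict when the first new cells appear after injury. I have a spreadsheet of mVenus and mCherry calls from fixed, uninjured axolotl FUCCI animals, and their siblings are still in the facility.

Handing over the double-positive percentage would tell her model that some cells about to divide still have all of S phase ahead, making their daughters appear too late. This reporter shows both colors at G1/S and again through G2/M, and my spreadsheet cannot distinguish them. For now, I will head that column "G1/S or G2/M."

Could I borrow the split from regenerating tails? No, because those cells enter S together, and mine are unsynchronized.

I need the siblings, then. G2 plus M takes around nine hours, so I will label with EdU for 14 and fix immediately. Anything approaching division should have been replicating during that interval, while anything just reaching S should be blank. Once I have removed condensed mitotic figures, labeled double positives go under G2/M and unlabeled ones under G1/S. Her starting value is the double-positive fraction times the unlabeled share.

Evidence from intact cord is thin and labs disagree, so I will verify that mitoses and most mCherry-only nuclei carry EdU. Blank mitoses call for more time, and many labeled mVenus-only nuclei call for less.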